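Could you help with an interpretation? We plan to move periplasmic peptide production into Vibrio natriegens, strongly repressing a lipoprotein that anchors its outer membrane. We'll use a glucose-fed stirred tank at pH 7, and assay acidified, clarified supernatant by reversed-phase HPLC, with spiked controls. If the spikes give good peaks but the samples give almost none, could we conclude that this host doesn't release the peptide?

Not yet. Your control is added from outside, whereas your product has to come out through a membrane and may still be wrapped in it. Reagents underreport whatever they cannot reach, and accessibility varies between samples. Nematode larvae, for instance, need their cuticle digested before antibodies can enter. For unknown reasons strains need very different times, so a fixed treatment can leave some falsely negative.

Your equivalent of the cuticle would be vesicles shed from the loosened envelope. Free spike would be recovered while enclosed product was missed, and you might abandon a good host. I can only suspect this in Vibrio. In E. coli reactors with strong knockdown of the lipoprotein Lpp, though, your assay can miss nearly all the peptide, probably for this reason, even when it works in microtiter cultures.

Reserve untreated, unfiltered supernatant, heat it in SDS sample buffer, and quantify it on a Coomassie-stained Tricine gel against purified peptide. Include a preinduction lane to reveal comigrating host proteins. A clear product band with little HPLC signal would point to failed recovery. Report gel values until both methods agree on early, middle and late reactor samples.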